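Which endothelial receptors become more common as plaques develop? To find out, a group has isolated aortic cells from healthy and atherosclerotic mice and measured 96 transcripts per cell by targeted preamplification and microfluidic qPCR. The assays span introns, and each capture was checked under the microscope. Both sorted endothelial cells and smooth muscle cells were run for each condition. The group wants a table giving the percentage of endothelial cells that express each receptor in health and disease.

Each Ct arises from repeated doubling of a cell's cDNA, so expression is 2^(LoD − Ct), with LoD typically 24 and nondetects set to zero. A thousandfold smaller input therefore appears only about ten cycles later and can still score positive.

Fresh aortic endothelial cells can all carry such traces of Myh11. It follows that excluding positives can remove the denominator of every percentage requested. Evidence for this background is limited, so plot candidates against smooth muscle to check.

What separates the lineages is distance along the Ct axis. If candidates are broadly weak, start with cutoff = (candidate median Ct + smooth muscle median Ct)/2, provided it lies in a clear gap. Retain Cdh5-positive cells with higher Ct or undetected Myh11, and flag overlaps. Since atherosclerosis lowers smooth muscle Myh11 and endothelial Cdh5 and Gpr116, recheck thresholds in each condition.

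One gene cannot validate its own cutoff, so look for Gpr116 and Eltd1 with little or no Lgr6 and Mrgprf. Only then divide receptor-positive retained cells by all retained cells. Recalculate with the cutoff moved one or two cycles, and distrust receptors that track residual Myh11.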